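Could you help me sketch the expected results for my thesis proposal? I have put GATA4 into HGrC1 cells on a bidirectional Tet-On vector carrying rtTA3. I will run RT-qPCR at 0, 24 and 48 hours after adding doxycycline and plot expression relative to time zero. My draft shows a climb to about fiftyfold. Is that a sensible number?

A time-zero sample from HGrC1 already reflects an active Tet promoter, because the line still makes tTA from its Tet-Off immortalization. That activator drives your vector until doxycycline releases it and rtTA3 takes over.

Draw GATA4 starting high and staying near onefold. This flat shape is a mechanistic prediction, and the activators' relative strengths could shift it. Check it by calculating ΔCt as transgene Ct minus reference Ct, then induction as 2^(untreated ΔCt − treated ΔCt). Show baseline ΔCt beside the curve, since setting time zero to one conceals how much transcript is already there.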